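Three or more bases can vanish from a sequenced DNA repair fragment. The amplification primer probably binds an internal stretch resembling the adapter, which software then removes. The shortened read still matches the genome, and so suggests a false cutting site.

Enzymatic digestion of transfer RNA also yields an unrequested product. Certain modified uridines emerge partly in a heavier form, probably made during cleavage, and are undercounted even when spiked standards are recovered well. Each preparation changes its subject in a way that routine validation cannot see.

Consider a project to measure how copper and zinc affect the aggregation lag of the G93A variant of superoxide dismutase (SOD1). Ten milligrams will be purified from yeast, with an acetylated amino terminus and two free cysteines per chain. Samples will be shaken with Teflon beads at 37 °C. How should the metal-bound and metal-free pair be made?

The tempting method, stripping and reloading, treats just one sample with a catalyst capable of side reactions. Like the enzymes above, copper has a second product: irreversibly oxidized cysteine. Like alignment and spike recovery, metal analysis and activity can remain perfect. Reloaded SOD1 may then show no aggregation where cell-metalated protein does, making partial protection look complete. Oxidation is the probable reason, on correlational evidence.

Build the pair from as-isolated protein and a stripped portion, reporting metal occupancy because copper sites are often underfilled. Admit a reloaded sample only after two tests. Its thiols, counted by maleimide-PEG band shifts, should match those of the as-isolated protein, and stripping it again should restore aggregation.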